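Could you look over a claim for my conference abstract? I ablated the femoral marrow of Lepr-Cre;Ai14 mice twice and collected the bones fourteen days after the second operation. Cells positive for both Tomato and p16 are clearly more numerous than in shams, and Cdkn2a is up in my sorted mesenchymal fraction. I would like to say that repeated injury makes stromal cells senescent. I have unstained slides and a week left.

That sentence probably credits stroma with signal from fat cells. Repeated ablation drives stroma to become adipocytes, which remain Tomato-positive and whose flattened nuclei look stromal. Your qPCR samples a mixture stripped of most adipocytes, so it cannot resolve this. Spend the week co-staining p16, perilipin and LepR, checking nuclear ownership in z-stacks. Count total and p16-positive cells per area separately for adipocytes and perilipin-negative, LepR-positive stroma. Your claim requires at least a higher positive fraction within stroma than in shams. Meanwhile, write "increased p16 in Lepr-lineage cells, probably mainly adipocytes."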